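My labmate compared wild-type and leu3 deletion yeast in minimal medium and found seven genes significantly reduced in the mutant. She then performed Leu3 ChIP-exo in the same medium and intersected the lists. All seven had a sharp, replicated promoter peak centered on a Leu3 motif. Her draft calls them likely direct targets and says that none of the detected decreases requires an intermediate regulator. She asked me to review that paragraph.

The paragraph can stand. What I look for in an intersection like this is a responsive gene dismissed as indirect because it lacks a peak. Crosslinking and immunoprecipitation can fail at occupied sites, so such a gene, if it carries a proximal motif, deserves to remain a candidate until it is tested another way.

Here every reduced gene has a peak. No assignment rests on a negative ChIP result, and finding additional bound sites could not move any of the seven into a different class. Searching other ChIP datasets or mapping UV footprints would therefore leave her answer unchanged.

Her positive evidence is also of the right kind. Misleading ChIP signal tends to spread across heavily transcribed gene bodies, whereas hers is narrow, reproducible and centered on promoter motifs.

She should tabulate the seven fold changes alongside the peak and motif coordinates, state the medium and significance cutoff, and keep the wording "likely direct." I recommended sending the draft on with the analysis as it is.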